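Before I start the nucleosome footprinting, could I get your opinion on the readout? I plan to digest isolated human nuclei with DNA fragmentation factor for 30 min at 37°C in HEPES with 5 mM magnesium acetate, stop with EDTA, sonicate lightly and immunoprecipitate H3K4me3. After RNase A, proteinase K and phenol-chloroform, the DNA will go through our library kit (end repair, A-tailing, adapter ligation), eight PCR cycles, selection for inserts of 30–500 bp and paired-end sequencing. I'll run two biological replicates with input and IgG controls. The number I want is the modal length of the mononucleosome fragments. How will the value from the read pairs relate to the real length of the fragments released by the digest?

I picture a nucleosome during those 30 minutes at 37°C. DNA fragmentation factor is bulky, so it cuts the exposed linkers on either side and largely spares the wrapped DNA. It has no exonuclease activity to nibble towards the core. The nucleosome may breathe or shift a little, but that affects where the cuts fall, which is already part of the real fragment length. EDTA then removes the magnesium, stopping both this enzyme and any endogenous metal-dependent nucleases, so the fragment should keep its length through the immunoprecipitation.

Could sonication shorten it? A large share of the fragments would have to break to move the mode, and light sonication is very inefficient on DNA this short, especially when wrapped around histones. Occasional breaks in longer chromatin would add only a broad background.

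Next I follow the naked DNA into end repair, where its length could really change, because 5′ overhangs are filled and 3′ overhangs removed. This enzyme, however, leaves mostly blunt ends or one-base 5′ overhangs, with 5′ phosphates and 3′ hydroxyls. Repair therefore changes a strand by about a base per end at most, and the added A belongs to the adapter junction and is not counted in the insert.

Finally, PCR and clustering favour shorter molecules. That can alter the balance of mononucleosomes and dinucleosomes, but eight cycles should barely tilt a single peak, and this one lies well inside the 30–500 bp window.

I therefore expect the modal insert length from properly paired, adapter-trimmed reads to match the real modal length to within roughly 1–2 bp, with no correction needed. It will probably exceed the 147 bp core, perhaps around 160–180 bp as a rough estimate, because the fragments really do retain linker DNA. I would use the immunoprecipitate for H3K4me3 nucleosomes and the input for the digest as a whole.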